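An ApaI lane without a usable pattern can belong to a food plant's dominant Listeria strain. Methylation may be what stops the enzyme from cutting its DNA. Either way, I note that requiring the pattern drops the strain from the survey.

In metabolite mass spectrometry, a default intensity cutoff can delete faint related ions, leaving compounds without an assigned mass although their main ions remain. Both filters mistake an unusual positive for a negative.

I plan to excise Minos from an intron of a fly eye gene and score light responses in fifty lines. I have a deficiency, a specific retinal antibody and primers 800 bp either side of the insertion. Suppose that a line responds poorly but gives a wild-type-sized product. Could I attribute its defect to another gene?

I would be excluding a candidate for lacking the usual signature, which is how uncommon positives get lost. Band shortening is my required pattern or intensity, and this line could be the missing strain or ion. I might wrongly blame the background and lose an allele.

So I couldn't. Detectable protein can disappear despite complete Minos excision and intact exons, possibly through altered intronic regulation, though the evidence is one allele. I'll stain all fifty lines first, with positive and null controls, and choose no control by band size. If this line stains weakly and fails to complement the deficiency, I'll keep it and compare its entire locus, introns included, with the parental sequence.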